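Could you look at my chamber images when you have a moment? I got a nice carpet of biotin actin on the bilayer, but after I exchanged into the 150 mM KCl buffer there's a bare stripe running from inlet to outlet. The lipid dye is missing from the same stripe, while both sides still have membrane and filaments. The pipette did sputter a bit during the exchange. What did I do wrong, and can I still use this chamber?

I don't have the images here, but what you describe sounds very much like an air bubble passing through when the pipette sputtered. An air-water interface strips off a supported bilayer and takes the actin with it, which explains why both signals vanish along the flow path. The 150 mM KCl wouldn't cut a stripe like that.

You can probably still use the sides. Choose fields well away from the edge, bleach a spot of lipid dye, and check that it recovers as usual, typically within a minute or two. If you're adding protein, block the exposed glass first with about 1 mg/mL BSA or casein for five to ten minutes. I'd make a new chamber if recovery is poor, if the exact protein concentration matters, or if you're studying network contraction or flow, since the gap changes the mechanics.

Next time, bring the buffer to room temperature so it doesn't outgas, draw up more than you need, and stop before the tip empties, without pushing to the second stop. Leave a drop on the inlet and join the liquid in the tip to it before dispensing slowly. If you wick from the outlet, lift the paper before the inlet drop disappears.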